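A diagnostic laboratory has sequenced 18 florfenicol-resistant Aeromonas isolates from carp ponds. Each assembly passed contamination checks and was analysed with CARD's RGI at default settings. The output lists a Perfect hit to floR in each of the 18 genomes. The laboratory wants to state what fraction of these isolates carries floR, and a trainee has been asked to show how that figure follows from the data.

Begin with how a gene becomes a row of output. RGI predicts proteins and aligns them to CARD references. An exact, full-length match is Perfect. An inexact match is Strict if its bitscore passes that gene's cutoff, and otherwise it is Loose and hidden by default.

For intact, assembled genes that are correctly predicted, it follows that:

true carriers = reported carriers − false calls + carriers with only Loose hits.

The last term matters when a few substitutions take a real gene below a tight cutoff. An apparently negative isolate would therefore call for including Loose hits, examining identity and coverage, and consulting a second tool.

Now bound that term. A hidden carrier must be among the isolates without a reported hit, so:

hidden carriers ≤ isolates tested − reported carriers = 18 − 18 = 0.

False calls from weak similarity are also excluded, because every hit matches the whole reference protein exactly.

The default output therefore answers the question. Report floR in 18 of 18 isolates, or 100% of this set, with the RGI and CARD versions.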